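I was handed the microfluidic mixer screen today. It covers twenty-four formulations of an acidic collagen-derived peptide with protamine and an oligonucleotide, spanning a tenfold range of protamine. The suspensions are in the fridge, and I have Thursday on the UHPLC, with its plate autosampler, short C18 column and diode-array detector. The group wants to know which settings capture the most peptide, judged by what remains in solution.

I should add the same protamine spike to every standard and every particle-free supernatant. Acidic peptide can hang back in a reversed-phase system and appear one injection later, particularly where protamine is low, and a UHPLC gives me no reason to expect otherwise. Plain standards could give too shallow a slope and depress my loadings. Worse, losses could vary across this screen, and concentrated wells could inflate the dilute ones that follow, scrambling the ranking. Even ramping to 98% acetonitrile might not help.

The particles have to go first, or the extra protamine could shift binding. I'll start with two spins of two hours each at about 21,000 g and 4 °C, moving the liquid to fresh tubes between them.

I need at least four peptide levels in water, each made twice independently. Every well gets 190 µL of standard or supernatant plus 10 µL of 1.5 mg/mL protamine, so 75 µg/mL is added. That includes the protamine-rich formulations, since I want enough everywhere and the totals needn't match. If anything clouds, I'll try acidifying standards and supernatants before spiking, then revalidate.

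I'll begin with 0.075% TFA and roughly 3.5–66.5% acetonitrile over 15 minutes, reading at 215 nm, and adapt that to the short column. Protamine must resolve from the peptide, or I can't use the spike. Standards will open and close the run.

The support for this is only qualitative, and ion pairing is just a possible explanation, so checks come before the plate. I'll inject the top standard spiked and unspiked, each followed by a protamine-only blank, looking for negligible peptide after the spiked one. I'll also see whether area stays level up to the highest total protamine in the screen. Lingering peptide or a climbing area means trying a bigger spike. Then I'll test recovery of a known addition to one supernatant.

With pre-spike concentrations on the calibration axis, dilution cancels, and loading (%) is 100 × (1 − supernatant/applied concentration).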